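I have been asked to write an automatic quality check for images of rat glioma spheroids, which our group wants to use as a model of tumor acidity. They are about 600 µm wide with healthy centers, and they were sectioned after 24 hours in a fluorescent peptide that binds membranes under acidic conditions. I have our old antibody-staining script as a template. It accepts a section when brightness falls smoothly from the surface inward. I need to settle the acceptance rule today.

What should a good section look like? The probe is pH-low insertion peptide (pHLIP) variant 3, used at 2 µM. It may penetrate slowly, but inserted peptide seems to stay, and over a day that retention dominates. I should expect a moderately lit rim, a low band around 50-100 µm deep, and a much brighter center. The old rule would throw away exactly the sections we want.

I will take equatorial sections only, remove background, and average in 20 µm rings measured from the surface. I also need matched spheroids given K-pHLIP, the non-inserting control, to show how much signal is just sticking. A batch will pass when pHLIP climbs inward from the low band and the control does not. Rim staining alone will earn no credit.

I should not hard-code those depths, since they come from one colorectal line and glioma may differ. I will inspect our curves first. Dim centers will be flagged for follow-up with different incubation times and spheroid sizes, to separate delivery trouble from weak acidification.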